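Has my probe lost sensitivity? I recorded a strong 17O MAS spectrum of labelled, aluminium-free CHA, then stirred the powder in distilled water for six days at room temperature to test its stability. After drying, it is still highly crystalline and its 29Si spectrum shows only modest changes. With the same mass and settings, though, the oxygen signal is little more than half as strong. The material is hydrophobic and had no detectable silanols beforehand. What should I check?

Your label has probably passed into the water. Hydrophobic, silanol-poor zeolites still admit enough water for Si–O–Si bonds to break and re-form, replacing oxygen while leaving the crystals intact. Losing up to about half is plausible for CHA after this much stirring, though preparations vary.

Run never-wetted stock and your dried sample consecutively, using short-flip-angle 17O MAS, and divide each intensity by its mass. If the stock remains strong, the probe is fine, and the sample-to-stock ratio gives the label retained. Use unlabelled powder for future water tests.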